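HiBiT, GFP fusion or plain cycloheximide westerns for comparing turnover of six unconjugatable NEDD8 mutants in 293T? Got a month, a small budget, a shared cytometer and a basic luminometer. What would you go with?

I'd use HiBiT with a lytic cycloheximide chase. The tag is only 11 residues, whereas GFP is three times NEDD8's size and could mask differences between mutants. Endpoint readings also suit a basic luminometer.

Spend the first two weeks cloning and piloting N-terminally tagged versions of all six plus your unconjugatable reference. Keep expression low, starting around 1 to 5 ng plasmid per 96-well equivalent, topped up with carrier DNA. Transfect each construct in bulk and then split into wells, so every time point shares one transfection.

The next day, add 50 to 100 µg/mL cycloheximide 8, 4, 2, 1 and 0 hours before lysing everything together. Use triplicate wells in white plates, untransfected blanks and a control with 10 µM MG132. Normalize to time zero and fit half-lives from three independent runs. Price the reagent first, as that's roughly 400 wells, and run one blot to confirm size and lack of conjugation.

If the reagent is too expensive, or little decays within eight hours, use GFP fusions with a co-translated mCherry control and compare ratios by flow. That gives a cheap stability ranking, though no half-lives. If uncleavable NEDD8 goes in front of GFP, include a spacer of about eight residues and check fluorescence against a blot in your 293T, since a direct fusion can be nearly dark in mammalian cells. Westerns are otherwise best saved for confirming the two most interesting mutants, unless you already have tagged constructs and expect large differences.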